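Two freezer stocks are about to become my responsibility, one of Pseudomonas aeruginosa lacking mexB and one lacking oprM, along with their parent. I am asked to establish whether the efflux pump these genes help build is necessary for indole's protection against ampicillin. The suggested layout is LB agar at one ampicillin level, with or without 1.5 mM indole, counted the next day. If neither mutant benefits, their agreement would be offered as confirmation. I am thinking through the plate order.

Agreement would not settle it, because both mutants can mislead me in the same way. On ampicillin agar, each loses protection at one indole concentration while being protected at another, and both are protected by less indole than the parent. I must bracket 1.5 mM, taking particular care below it.

I will start with the parent and the mexB mutant, finding ampicillin doses that cut their counts hard and about equally while leaving colonies to count.

Next I will spot serial dilutions on LB agar at 0, 0.25, 1, 1.5 and 2 mM indole, each with and without ampicillin. Each concentration gets its own container, since the vapour protects the related P. putida.

At 24 hours I will divide each ampicillin count by its drug-free counterpart, treating blank spots as detection limits. A fraction repeatedly above the no-indole fraction counts as protection. I will regrow survivors for 24 hours in plain LB and retest without indole, as a lasting gain would suggest stable resistance.

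If indole itself hinders growth, I go lower. If the parent is unprotected, I fix the assay. If only the parent is protected, I add 0.05, 0.1 and 0.5 mM.

Should protection reappear at 1.5 mM, the ampicillin level was probably at fault, and I will match inhibition for oprM too. Should it appear only elsewhere, oprM gets the full series. Either result makes MexB not strictly required. Only continued absence, reversed by restoring the gene, would support a requirement within my range.

I expect someone at group meeting to ask, "Do we know why losing a pump would lower the indole needed?"

That has not been pinned down, and greater ampicillin sensitivity alone would not explain it. I can detect protection without knowing its mechanism, so I am ordering plates for all five concentrations.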